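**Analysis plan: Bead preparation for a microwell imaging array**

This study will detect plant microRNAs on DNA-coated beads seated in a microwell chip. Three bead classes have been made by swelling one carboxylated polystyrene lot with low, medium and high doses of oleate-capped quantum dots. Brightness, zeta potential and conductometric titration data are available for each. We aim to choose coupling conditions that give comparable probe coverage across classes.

Titration counts groups that protons can reach, which can far outnumber those able to couple an amine. Dots widen this gap by collecting at the surface, sometimes raising the titrated total while leaving about a third of the original capacity. Our primary outcome will therefore be reporter coupling measured on each class.

Triplicate 5 mg aliquots will undergo activation (excess EDC/sulfo-NHS, MES, pH 5, one hour), N-APPA coupling (phosphate, pH 8, overnight), washing and cleavage (4 mM TCEP, 45 minutes). The bead-free supernatant and two rinses will be read together at 343 nm. We will compute nmol/mg as 10⁶AV/(8,000lm), using blank-corrected absorbance, volume in mL, path in cm and mass in mg, respectively. Values will be accepted only once additional reporter no longer raises them.

Unloaded, solvent-only and no-EDC controls will establish the baseline, the effect of swelling and nonspecific binding. Because evidence for the size of the loss is limited, no shared correction factor will be applied. Each class's result will serve as its ceiling, and DNA input will be tuned class by class.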